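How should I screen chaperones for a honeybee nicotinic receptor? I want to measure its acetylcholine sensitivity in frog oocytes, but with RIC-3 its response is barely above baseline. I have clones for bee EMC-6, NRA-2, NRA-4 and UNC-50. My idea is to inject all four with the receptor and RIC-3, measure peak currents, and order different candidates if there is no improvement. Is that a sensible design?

Give each of the four candidates its own group, on top of receptor plus RIC-3. Run those beside your full mixture, RIC-3 with no additions, and a related receptor that you know expresses. Use one batch of oocytes and record everything on the same day.

Your current design could make you discard a useful protein. The nematode receptor Brugia malayi ACR-16 is silent with RIC-3 and gives small currents once NRA-2 or EMC-6 is added, yet mixtures containing those helpers give less current or none. Nobody knows why. It is not established that this happens with an insect receptor and its own helpers, so the single groups are your check.

Keep the mixture in the experiment, since some receptors do need several helpers at once. Repeat whichever group does best in a fresh batch. If only the positive control responds, you have learned nothing about pooling, and pairs are the next thing to try.

Hold off on ordering new candidates, and adopt the four together only if they equal or exceed the best single addition.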